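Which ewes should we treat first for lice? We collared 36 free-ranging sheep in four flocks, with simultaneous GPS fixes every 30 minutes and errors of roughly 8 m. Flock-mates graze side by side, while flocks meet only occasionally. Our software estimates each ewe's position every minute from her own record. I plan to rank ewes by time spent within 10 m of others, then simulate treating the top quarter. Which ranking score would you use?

Best answer: Summed contact rate is a reasonable score, but check the rates feeding it first. Separately fitted tracks need not pass through the fixes, and nothing holds companions together. With your error so near your threshold, small shifts can erase flock-mates' contacts. Those losses can outweigh newly found encounters, pushing your most sociable ewes down the ranking.

Give each original fix a 30-minute window, scoring one if any predicted minute is within 10 m. For every pair, compare positive windows per day with raw contacts per day. Even this generous scoring can show losses, because a displacement persists across neighbouring minutes.

Tally pairs that appear, vanish, rise and fall, within and between flocks, and look at predicted distances wherever the fixes showed contact. Keep the predictions for finding rare links between flocks. Where flock-mates lose contacts, run your ranking and simulation with their raw rates too, and repeat at 5 and 15 m. Neither version is ground truth, so if they select different ewes, report the treatment priority as uncertain.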